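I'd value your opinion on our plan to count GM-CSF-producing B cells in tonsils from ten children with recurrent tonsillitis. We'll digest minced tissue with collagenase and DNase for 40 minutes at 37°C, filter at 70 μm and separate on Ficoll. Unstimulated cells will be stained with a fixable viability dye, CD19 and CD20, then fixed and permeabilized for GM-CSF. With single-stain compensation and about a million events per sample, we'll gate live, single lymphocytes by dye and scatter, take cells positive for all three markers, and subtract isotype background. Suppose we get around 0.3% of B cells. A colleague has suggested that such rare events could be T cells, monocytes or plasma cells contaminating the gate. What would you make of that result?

Digestion and Ficoll carry T cells, monocytes and some plasma cells into the tube, but each must then pass several gates. T cells and monocytes lack CD19, monocytes mostly fall outside lymphocyte scatter, and mature plasma cells largely lose CD20. Dead cells that bind antibody indiscriminately are removed by the dye.

A T cell attached to a B cell could supply all three markers. However, singlet gating removes most pairs, and few unstimulated T cells contain GM-CSF. Even if, roughly, 1% of gated B events were hidden pairs and 1% of those partners were positive, they would contribute 0.01%, one thirtieth of the result. If about half the acquired events are B cells, 0.3% represents roughly 1,500 events, so a few strays matter little.

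The cytokine itself can be lost by secretion during preparation, and without stimulation or a secretion block, weak producers will be missed. This limits the count to cells holding detectable GM-CSF at fixation.

The result is reasonably read as a small, real population of GM-CSF-positive B cells, about three per thousand, provided it stands clear of the isotype background. Contamination is unlikely to explain it. A CD3/CD14 exclusion channel on a few samples would answer the colleague directly.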